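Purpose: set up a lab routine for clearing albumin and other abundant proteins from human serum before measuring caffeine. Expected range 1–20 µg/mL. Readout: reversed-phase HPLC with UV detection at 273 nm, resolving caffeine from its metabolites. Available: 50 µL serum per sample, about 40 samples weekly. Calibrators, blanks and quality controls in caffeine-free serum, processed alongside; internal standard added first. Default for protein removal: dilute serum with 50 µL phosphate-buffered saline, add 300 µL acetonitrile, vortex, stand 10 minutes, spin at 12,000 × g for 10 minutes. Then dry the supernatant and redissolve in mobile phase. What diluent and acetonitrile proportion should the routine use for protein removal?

Let's see what the default actually gives. You have 100 µL of diluted serum and 300 µL of acetonitrile, so that's three volumes to one, or about 75% solvent. Albumin and most other serum proteins precipitate well from about two volumes upwards, so there's some margin. More solvent would mostly give you more to evaporate.

Could caffeine go down with the pellet? It binds albumin only weakly, acetonitrile disrupts that binding, and even your top sample contains just 1 µg in 400 µL, far below its solubility. Some liquid will stay in the pellet, but the internal standard is already in, and the serum calibrators experience the same loss.

Now, the saline brings salt as well as volume, and enough salt can split acetonitrile and water into two layers, with caffeine distributed between them. But phosphate-buffered saline is about as salty as serum, so the whole mixture holds only around 40 mM salt. That's well short of what is used for salting out, and I'd expect one liquid phase at room temperature. A little phosphate may precipitate, but it would spin down with the protein. The buffering doesn't matter to caffeine, which stays uncharged across any pH you'll meet here.

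The salt that stays dissolved will still be there after drying, though. Serum and diluent together supply under 1 mg. If you redissolve in, say, 100 µL, that's roughly physiological strength, which should dissolve in the mostly aqueous mobile phase used for caffeine and pass through near the void. Switching to water would halve it without any clear benefit.

The acetonitrile itself would distort the peak if injected at 75%, but drying removes it. Caffeine can sublime, though appreciable loss takes more heat than ordinary solvent evaporation needs. Small serum molecules survive the precipitation too, and your processed blanks will show whether that matrix absorbs at caffeine's retention time. As for sensitivity, the lowest sample contains 50 ng, so injecting a fifth gives about 10 ng, which should be comfortably measurable at 273 nm. Drying forty such tubes a week is light work.

I'd keep the default: 50 µL serum, 50 µL phosphate-buffered saline and 300 µL acetonitrile, giving 75% acetonitrile by volume.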